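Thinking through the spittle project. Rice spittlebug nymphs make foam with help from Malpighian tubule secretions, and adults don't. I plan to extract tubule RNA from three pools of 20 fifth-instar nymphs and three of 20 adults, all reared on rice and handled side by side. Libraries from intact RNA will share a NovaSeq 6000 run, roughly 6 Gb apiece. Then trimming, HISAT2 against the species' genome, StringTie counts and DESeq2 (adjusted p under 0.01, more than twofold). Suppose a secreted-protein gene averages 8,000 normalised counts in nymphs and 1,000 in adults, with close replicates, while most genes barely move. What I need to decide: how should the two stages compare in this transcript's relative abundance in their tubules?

The transcript starts in tubule cells, where it could be degraded during dissection or left behind in incompletely lysed tissue. Intact RNA and parallel handling argue against much stage-specific decay, and incomplete extraction mostly removes all transcripts together, leaving their proportions alone. Secretion exports the protein, while its mRNA stays in the cells to be collected.

The next concern is whether library preparation and counting could manufacture the difference. Some molecules escape mRNA enrichment, some fragments are lost at size selection, and others reverse-transcribe or amplify poorly. These losses depend mainly on length and sequence, so they largely cancel when the same gene is compared between stages. The shared run limits sequencing differences, and 6 Gb gives roughly 20 million read pairs at 150 bases per read. Trimming then discards poor sequence, while HISAT2 and StringTie may lose reads or assign them to paralogues. To explain the result, these steps would have to recover this transcript eight times more efficiently from nymphs, consistently across pools. That would take something like a drastic isoform switch or a nearly identical, stage-specific paralogue, and nothing here points to either.

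Finally, the surviving counts are scaled. Abundant foam transcripts could take up much of a nymphal library and depress every other gene's share. DESeq2's median-of-ratios normalisation corrects for this provided most genes are stable, as they are here. The final number therefore expresses abundance against the typical tubule transcript.

The transcript should be read as about eightfold more abundant in nymphal than in adult tubules, a log2 fold change of about 3. With counts this high and close replicates, it should comfortably pass both thresholds. That makes the gene a reasonable candidate for a role in foam production.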